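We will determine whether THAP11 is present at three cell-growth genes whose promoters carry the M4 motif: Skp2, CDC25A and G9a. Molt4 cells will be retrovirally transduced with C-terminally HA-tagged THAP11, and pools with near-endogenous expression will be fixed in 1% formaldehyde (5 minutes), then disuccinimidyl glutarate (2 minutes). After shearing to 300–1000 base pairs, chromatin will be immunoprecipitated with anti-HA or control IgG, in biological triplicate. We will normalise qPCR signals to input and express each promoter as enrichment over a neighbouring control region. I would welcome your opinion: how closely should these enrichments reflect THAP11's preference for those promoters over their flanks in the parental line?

The inference depends on tagged THAP11 choosing the same sites as the native protein, so it is worth considering whether the tag could alter DNA recognition. To do so, it would have to disturb the DNA-binding domain or seriously disrupt the complex that holds THAP11 on chromatin. HA is only nine residues long and sits at the C-terminus, whereas sequence recognition belongs to the THAP zinc finger at the N-terminus. The dimerising coiled coil is nearer the tag, but short terminal extensions rarely disrupt such structures. A change in specificity is therefore unlikely.

The design also limits the effect of subtler differences. Near-endogenous expression reduces the risk of driving the protein onto weak sites. Each promoter and its flank are measured in the same precipitate, so overall antibody efficiency largely cancels, while input normalisation accounts for differences in template abundance and IgG reveals nonspecific recovery. A modest loss of affinity could trim the fold enrichment, but would not create a promoter preference.

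The enrichments should therefore be a good guide to THAP11's preference for these promoters over their flanks in parental Molt4 cells, with the usual semi-quantitative precision of ChIP. Reproducible enrichment over both the neighbouring region and IgG would support THAP11 occupancy at Skp2, CDC25A and G9a, localised to within roughly a kilobase. I would proceed as planned.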